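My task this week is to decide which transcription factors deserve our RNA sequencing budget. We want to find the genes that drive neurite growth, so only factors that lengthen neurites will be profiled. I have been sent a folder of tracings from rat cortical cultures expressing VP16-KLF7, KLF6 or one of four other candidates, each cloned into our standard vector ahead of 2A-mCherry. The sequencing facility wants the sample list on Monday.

KLF6 sits upstream of 2A here, which can wipe out most of its growth effect even though VP16-KLF7 works there. These tracings therefore can't justify dropping it. Before committing, I'll retest untagged KLF6, mixing four parts of its plasmid with one part separate EGFP plasmid, against a matched EBFP control, and stain to confirm co-expression. Other negatives get the same treatment. Since evidence for this penalty is sparse, I'll include our existing construct, and sequence with it only if mean lengths put (linked − control)/(untagged − control) near one.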